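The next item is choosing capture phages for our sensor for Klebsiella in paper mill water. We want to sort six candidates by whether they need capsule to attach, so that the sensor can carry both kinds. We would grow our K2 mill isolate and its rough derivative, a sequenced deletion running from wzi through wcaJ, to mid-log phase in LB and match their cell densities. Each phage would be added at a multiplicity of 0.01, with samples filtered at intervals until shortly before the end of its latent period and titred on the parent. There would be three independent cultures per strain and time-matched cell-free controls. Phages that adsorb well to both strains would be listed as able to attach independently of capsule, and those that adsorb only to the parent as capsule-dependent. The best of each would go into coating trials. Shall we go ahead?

We are measuring the disappearance of free phage, which stands for attachment as long as particles are not lost some other way and no progeny replace them. The cell-free controls cover decay and filter losses, and sampling ends before lysis. Filtering also leaves any intracellular progeny behind with the cells. At a multiplicity of 0.01 we should not saturate receptors, and titring on the parent means a capsule-dependent phage remains countable whichever strain it has met.

Could the mutant differ in more than capsule? Blocking export alone can trap lipid-linked intermediates and disturb the envelope, which might make a phage using another receptor look capsule-dependent. Our deletion also removes wcaJ, the initiating transferase, so those intermediates should not form. The O-antigen genes lie outside the deleted stretch, so the rough appearance gives us no particular reason to suspect missing O antigen. We cannot exclude every secondary surface change, but this is a fairly clean comparison.

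Removing capsule could also expose a receptor that is normally buried, making a phage look more useful than it would be against mill cells. We require good adsorption to both strains, though, so a phage that binds only the mutant would not qualify. One that uses capsule when present but can manage without it would qualify, and our label would still be true. Nor does it matter whether attachment leads to productive infection in the mutant, since capture is all we want.

There remains a risk that binding in LB will not carry over to immobilised phages in mill water. That is a question about sensor performance, which the coating trials can begin to answer, and it does not undermine sorting six candidates by their need for capsule.

We should go ahead as written and take the best of each class into coating trials.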